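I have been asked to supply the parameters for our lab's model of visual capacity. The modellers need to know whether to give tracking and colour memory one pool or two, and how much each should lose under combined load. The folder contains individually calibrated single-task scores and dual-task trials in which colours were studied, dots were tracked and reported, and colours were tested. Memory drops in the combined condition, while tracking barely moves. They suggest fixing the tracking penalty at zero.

I should leave that penalty unfixed and request new data. Tracking sat within the memory delay, where favouring it could shift the whole loss onto the colours. Neither calibration nor reporting dots first rules that out, so a two-pool model might merely describe our schedule.

I need trials where both tasks start together, both probes appear together, and one random question is revealed afterwards. I'll estimate both penalties against matching single-task blocks, observer by observer, because support for this design is limited. Even mutual losses won't tell me whether encoding or storage is shared.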